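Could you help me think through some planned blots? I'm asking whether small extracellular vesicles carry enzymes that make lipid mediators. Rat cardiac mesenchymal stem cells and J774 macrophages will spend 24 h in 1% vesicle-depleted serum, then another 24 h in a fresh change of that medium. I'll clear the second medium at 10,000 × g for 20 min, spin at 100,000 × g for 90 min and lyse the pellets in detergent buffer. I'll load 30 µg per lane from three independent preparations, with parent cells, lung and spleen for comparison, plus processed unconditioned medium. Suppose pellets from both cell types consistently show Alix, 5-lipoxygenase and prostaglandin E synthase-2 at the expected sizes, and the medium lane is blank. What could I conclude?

If these blots led you to a wrong answer, the likeliest step would be treating everything in the pellet as a secreted vesicle. Your blank medium lane argues well against serum as the source of the bands, but it cannot reveal other material released by cells. Alix supports the presence of vesicles without showing that the enzymes are in the same particles.

Working backwards, some cells could die during 48 hours in low serum and release fragments small enough to escape the clearing spin. These could carry prostaglandin E synthase-2 from internal membranes. Leaked 5-lipoxygenase could also attach to vesicles, since it binds membranes in the presence of calcium. Both would reproduce across preparations.

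How much would that take? With 30 µg in every lane, debris making up a few percent of the pellet should give bands much fainter than the parent lysate, unless it concentrates these enzymes. Strong bands would require substantial or selective contamination. The medium change removes early debris, both cell types generally tolerate this period in 1% serum, and free enzymes of this size sediment poorly in 90 minutes. With healthy cultures and clear bands, I think debris is unlikely to be the whole explanation. Harvest viability and blots for calnexin and a mitochondrial marker would check that judgement.

You could conclude that both cell types release 5-lipoxygenase and prostaglandin E synthase-2 that are recovered in an Alix-positive small-vesicle fraction, with vesicle association the likeliest reading. To state firmly that vesicles carry them, show that they float with Alix in a density gradient, and use protease protection with and without detergent if you want to place them inside. The blots would not establish mediator production, which needs an activity assay, particularly as the synthase depends on cyclooxygenase for its substrate.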